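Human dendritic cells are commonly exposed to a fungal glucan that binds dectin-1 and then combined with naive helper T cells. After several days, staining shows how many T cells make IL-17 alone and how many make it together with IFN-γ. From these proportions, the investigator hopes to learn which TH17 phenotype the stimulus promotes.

The final proportions reflect what T cells encountered when they began responding. Active TGF-β limits IFN-γ co-production, but dectin-1 generates it slowly, through IFN-β and then integrin β8. Early addition therefore favors double producers, whereas late addition favors IL-17 alone. It follows that a single schedule cannot define the stimulus. Split each donor's dendritic cells between 3 h and 48 h of priming, and supplement some short-primed co-cultures with 20 ng/ml active TGF-β1. If both waiting and supplementation reduce the IFN-γ+ share of IL-17+ cells, attribute the excess to starting before TGF-β activation.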